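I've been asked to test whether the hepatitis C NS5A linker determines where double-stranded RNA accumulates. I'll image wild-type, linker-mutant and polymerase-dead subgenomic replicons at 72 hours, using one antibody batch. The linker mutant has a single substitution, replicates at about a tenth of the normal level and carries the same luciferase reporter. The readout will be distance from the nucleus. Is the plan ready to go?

Most people would ask about nonspecific staining, but the polymerase-dead sample will reveal that.

What bothers me is that I'm mapping a product while also making much less of it. A process running slowly may never fill the space that it normally occupies, whatever slowed it.

Double-stranded RNA is a product of replication, so a compact pattern might just mark a feeble replicon, and I'd wrongly conclude that the linker places it. The dead control can't show what feeble replication looks like. Nor can an NS3-5B plasmid, which makes no replication intermediates, and even its NS5A pattern would need confirming in replicons. Published experience is mixed, so I must find out in our cells.

I'll add two domain II mutants with roughly tenfold defects. At 72 hours I'll confirm that luciferase, divided by its four-hour value, and viral protein have fallen as far as in the linker mutant. Then I'll costain NS5A and double-stranded RNA throughout. If those controls also look compact, specificity remains unproven. If only the linker mutant does, weak replication isn't the whole explanation.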